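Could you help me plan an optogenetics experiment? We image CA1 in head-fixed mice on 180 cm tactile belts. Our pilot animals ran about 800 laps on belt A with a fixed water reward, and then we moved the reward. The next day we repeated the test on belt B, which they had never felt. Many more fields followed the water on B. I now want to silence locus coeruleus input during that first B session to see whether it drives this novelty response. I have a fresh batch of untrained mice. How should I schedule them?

First find out whether this is a novelty response. B was both new and second. CA1 can become mostly goal-referenced in a second environment with the same task, and stay so once it is familiar. Your silencing could therefore be aimed at the wrong process.

The evidence for persistence is thin, limited to days of training on tactile belts, and may partly reflect earlier reward moves. Labs also disagree for unknown reasons, and in virtual reality spatial coding can persist with only a modest goal increase. Check your own rig before silencing anything.

1. Train with a fixed reward, starting half the mice on A and half on B.
2. Measure the first-belt baseline before they touch the other belt. Returning later may not restore it.
3. Test the second belt on first exposure.
4. Train there to the same 800 laps and test again. This is the decisive session. Never pool it with the first belt as "familiar."
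5. Retest controls kept on their first belt, to measure the effects of time and repeated moves. If numbers allow, use separate cohorts so that every test is a first reward move.

For each test, record about 100 laps, move the reward 90 cm, and record 100 more. For cells with reliable fields in both blocks, compute d = min(|Δ|, 180 − |Δ|), where Δ is the peak displacement in centimeters. Set w where a fixed-reward session's shift histogram falls to chance, around 15 cm. Cells are space-referenced if d ≤ w, goal-referenced if d ≥ 90 − w, and otherwise intermediate. Chance puts 2w/180 in each referenced class.

Report all three fractions per mouse. Confirm them by correlating population vectors across blocks in belt and reward coordinates, and see whether goal fields cluster after the reward or cover the belt.

If matched training brings the fractions back toward baseline, proceed with your novelty experiment. If the bias persists beyond any change in controls, redesign the silencing around the animal's history.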